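When two things land at the same place on your only axis, you will see one, and you will probably give it the name you expected.

Take leaves engineered to make taxadiene, a drug precursor. Adding the upstream enzyme HMGR raises a native compound that leaves the chromatography column at nearly the same moment and shares taxadiene's main ions. Yield seems to climb although taxadiene hasn't.

Or take the search for DNA that cuts itself, where you collect the shorter product from a gel. With salt present, some uncut strands fold tightly and run just as fast, so you record cleavage that never occurred. Both times, a stranger supplies the signal.

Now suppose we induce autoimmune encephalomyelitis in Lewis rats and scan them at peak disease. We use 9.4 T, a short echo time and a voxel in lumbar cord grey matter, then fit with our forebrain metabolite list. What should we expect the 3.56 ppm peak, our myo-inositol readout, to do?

Our axis is frequency, myo-inositol is the expected product, and the candidate stranger is glycine, whose resonance lies within a cord linewidth of it. In mouse lumbar grey matter, glycine appears to dominate that peak and rises in this disease. In rats, that is only a suspicion. The peak may grow, but we could overestimate myo-inositol and wrongly announce gliosis.

We can't wash glycine out like salt, so include both metabolites from the first fit, extending to 4.2 ppm. Refit without glycine: if it matters, residuals at 3.45–3.65 ppm should worsen. Add a few scans near 30 ms echo time, where myo-inositol is suppressed and glycine should persist. Be prepared to find myo-inositol unmeasurable, and use glial staining to establish gliosis.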